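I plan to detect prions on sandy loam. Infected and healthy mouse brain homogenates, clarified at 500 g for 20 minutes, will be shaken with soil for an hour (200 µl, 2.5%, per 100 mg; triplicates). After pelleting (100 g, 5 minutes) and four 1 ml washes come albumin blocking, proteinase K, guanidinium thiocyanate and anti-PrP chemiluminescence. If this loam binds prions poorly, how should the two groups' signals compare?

Let's follow a prion that doesn't stick to the soil and see whether it can still reach the detector. Prions form aggregates, so we might worry that they pellet on their own and pass for bound material. But we have already clarified at 500 g for 20 minutes, which is 10,000 g-minutes, whereas the soil spin supplies only 500. Anything that survived the first spin should barely sediment in one twenty times weaker. Shaking could cause some fresh clumping, but it would have to produce particles large enough to pellet in every wash, which is unlikely to involve much material in an hour. Infected homogenate run without soil would confirm this.

What about liquid trapped between the grains? If we roughly allow 50 µl to remain, each 1 ml wash dilutes it about twentyfold. Four washes give something like a hundred-thousandfold reduction, so even considerably less efficient washing leaves little carryover.

Now we take the healthy sample. Any normal PrP that sticks should be digested by proteinase K, leaving the background from soil and nonspecific antibody binding. The infected sample shares that background, and guanidinium can add specific signal only by exposing epitopes in resistant PrP that stayed behind.

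So, if this loam binds prions poorly, we expect both groups to read low, with the infected signal close to the healthy one or only slightly above it. Most prions will have left in the supernatant and washes. A strong infected excess would indicate that the soil really does retain them.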